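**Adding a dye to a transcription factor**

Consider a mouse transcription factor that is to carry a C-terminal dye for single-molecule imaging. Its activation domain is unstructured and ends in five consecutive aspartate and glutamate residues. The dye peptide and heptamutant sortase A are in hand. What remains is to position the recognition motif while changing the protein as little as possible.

Place one glycine between the native end and the motif. Direct fusion looks safe on an unstructured domain, but an adjacent acidic stretch can make ligation sluggish and incomplete despite that flexibility. With the glycine, plan on about four hours at room temperature to label most molecules. When time matters more than sequence, choose a ten-residue glycine-serine spacer and plan on about half an hour. These guides have limited support and assume abundant ligation partner, so follow a pilot by intact mass at your intended dye concentration until product levels off.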